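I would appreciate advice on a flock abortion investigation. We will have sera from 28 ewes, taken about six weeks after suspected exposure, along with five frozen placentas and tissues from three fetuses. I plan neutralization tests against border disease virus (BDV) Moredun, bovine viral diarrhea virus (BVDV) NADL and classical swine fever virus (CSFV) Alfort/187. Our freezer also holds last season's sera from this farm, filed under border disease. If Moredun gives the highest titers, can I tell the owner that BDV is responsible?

That panel cannot support the conclusion, because its only CSFV strain is genotype 1. Ewes infected with the Italian ovine pestivirus, which is related to CSFV, generally neutralize genotype 1 more weakly than BDV. Expect their titers to be in the tens against Alfort/187 but in the thousands against genotype 2. Moredun could therefore win in a flock that has no BDV. Here is what I would do.

First, and above all, put Diepholz or Catalonia01, both subgenotype 2.3, on the initial plates for all 28 ewes. Keep your three strains, and add the ovine virus if you can get it. Don't wait for a strong Alfort/187 reaction, since the ewes of interest are unlikely to give one. The live CSFV work must take place in a laboratory authorized for it.

Second, carry each serum to endpoint and give each genotype its own column. Titers against genotype 2 or the ovine virus that greatly exceed Moredun and NADL are grounds to suspect a CSFV-related infection.

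Third, pass any such result to the veterinary authority so that CSFV can be excluded. Neutralization won't reliably make that distinction, as these ewes can neutralize genotype 2 as well as, or better than, their own virus. A CSFV E2 antibody ELISA also comes up positive with the ovine virus, and so does a CSFV RT-qPCR on placental and fetal material. To identify the ovine virus, run its specific RT-qPCR on your frozen tissues.

Finally, thaw several of last season's sera. Titrate them against genotype 2 CSFV and BDV at matched virus doses, beside a control serum from a sequence-confirmed BDV infection. A marked genotype 2 preference that the control lacks suggests they were mistyped. The pattern is known in pregnant ewes about six weeks after experimental infection with one isolate, and isn't established for older infections, which those sera may represent.

Arrange the genotype 2 testing now, and hold the owner's diagnosis until you have read it.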